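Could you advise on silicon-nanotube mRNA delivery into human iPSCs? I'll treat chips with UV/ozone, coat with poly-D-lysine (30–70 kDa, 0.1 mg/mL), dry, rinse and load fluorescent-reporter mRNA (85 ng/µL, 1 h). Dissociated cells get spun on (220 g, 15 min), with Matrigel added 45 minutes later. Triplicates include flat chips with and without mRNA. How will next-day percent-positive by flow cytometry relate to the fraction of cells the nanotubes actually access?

Poly-D-lysine holds mRNA electrostatically, but expression requires its release into the cytosol. A 30–70 kDa chain carries hundreds of positive charges and resists cellular proteases, so it can keep mRNA bound and untranslated even when a nanotube has gained access.

Your percent-positive will therefore probably underestimate access, possibly severely, and a near-zero result wouldn't mean that the nanotubes failed to reach the cells. Flat controls won't reveal this, since they should be nearly negative either way.

Compare short-chain poly-D-lysine (roughly 1–5 kDa) and uncoated nanotubes, using labelled mRNA to check loading and transfer into harvested cells. Estimate access separately with a membrane-impermeant dye, and treat reporter positivity as a lower bound.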